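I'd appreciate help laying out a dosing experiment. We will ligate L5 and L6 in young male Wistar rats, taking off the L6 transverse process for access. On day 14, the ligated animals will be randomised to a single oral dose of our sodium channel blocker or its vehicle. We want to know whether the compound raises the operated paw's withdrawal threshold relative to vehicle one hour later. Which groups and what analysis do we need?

Your two groups are enough. Extra controls matter in this model when a conclusion assumes that sham-operated rats have recovered. Two weeks after surgery, at least some shams of this strain, age and sex have exaggerated responses to strong forces despite ordinary thresholds. That finding isn't uniform between labs, so people relying on sham recovery should test it against naive rats. You are randomising ligated rats to drug or vehicle, however, and sham recovery appears nowhere in that comparison.

1. Name the one-hour threshold as the primary outcome. Calculate group size from the smallest rise worth detecting and the variability in your own lab.
2. Habituate the rats to the mesh floor, and measure preoperative thresholds with your usual von Frey procedure.
3. Write down the inclusion rules before operating, including the required fall in threshold and the exclusion of animals with motor damage.
4. On day 14, take predose thresholds and apply those rules. Randomise eligible rats in blocks of similar threshold, spreading treatments across cages and testing sessions.
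5. Have someone else code the solutions. Give equal volumes per kilogram, staggering doses so that every rat is tested at one hour by the same blinded observer.
6. Check for sedation and poor coordination, since either can raise a withdrawal threshold without relieving pain.
7. Compare postdose log thresholds between groups, with the predose log threshold as a covariate. If many rats reach the strongest filament without responding, use an analysis that allows for that ceiling.
8. Report the drug-minus-vehicle difference with its confidence interval, and describe it as an effect on withdrawal threshold.

A naive group and repeated above-threshold stimulation would cost animals and discomfort without improving that estimate. Go ahead with ligated rats on drug and ligated rats on vehicle.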